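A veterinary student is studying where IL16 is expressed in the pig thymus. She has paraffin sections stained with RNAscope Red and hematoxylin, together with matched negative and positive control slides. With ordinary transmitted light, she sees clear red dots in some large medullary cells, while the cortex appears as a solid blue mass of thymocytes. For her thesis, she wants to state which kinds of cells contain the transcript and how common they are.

She should image the same sections through a TRITC/Cy3 filter before describing any thymocyte as negative.

**Question 1. Why is her present view insufficient?**

Cortical thymocytes have scant cytoplasm and closely packed nuclei, so hematoxylin can hide their red dots. Large cells with abundant signal stay easy to see, which can make expression seem narrower than it is. The red chromogen is itself fluorescent, so changing the illumination can uncover hidden dots without restaining. This would not work with a nonfluorescent product such as DAB.

**Question 2. How should she acquire and score the images?**

She takes a brightfield and a fluorescence picture of each field. Widefield equipment is adequate, though a confocal may help where cells overlap. She selects an exposure that brings out dim dots, adds a briefer one if bright cells saturate, and applies identical settings to the negative control. Hazy signal or signal shared with the green channel is suspect, because red blood cells autofluoresce.

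After overlaying the pictures, she outlines cells in brightfield and counts dots in fluorescence, assigning border dots to neither neighbor. She sets requirements for intensity, size and dots per cell that more than 99% of negative-control cells fail. She writes "not detected" only when a cell falls short in fluorescence and the positive control verifies RNA preservation.

**Question 3. How can she tell whether dots were being hidden, and what should she report?**

Masking is plausible in thymus, but its support is qualitative and comes from mouse marrow, and the scoring rules are unvalidated precautions. She should therefore score identical cells by both methods. For each class, the missed fraction equals the cells positive only by fluorescence divided by all cells positive by fluorescence. Her conclusion should withstand small changes in the cutoffs.

The thesis should show both views side by side with controls, and list percent positive separately from intensity, since amplified signal reflects abundance only roughly. Naming cell subsets requires markers.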